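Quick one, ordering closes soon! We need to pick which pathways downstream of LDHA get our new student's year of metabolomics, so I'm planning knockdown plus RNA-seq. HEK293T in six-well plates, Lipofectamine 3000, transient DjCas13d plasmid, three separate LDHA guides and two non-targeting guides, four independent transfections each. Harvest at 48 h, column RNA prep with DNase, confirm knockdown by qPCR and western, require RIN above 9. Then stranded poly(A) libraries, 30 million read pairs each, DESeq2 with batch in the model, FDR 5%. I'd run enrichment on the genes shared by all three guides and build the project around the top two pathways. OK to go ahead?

A year of work will rest on the genes shared by three guides, so I am asking what those guides have in common besides lowering LDHA. Sequence-specific off-targets should mostly drop out of the intersection. Lipid stress and Cas13 expression are also present in the non-targeting wells, so those should largely subtract out. Harvesting at 48 hours may leave some LDHA protein, but your western will reveal that.

What the non-targeting wells lack is an activated nuclease. Once Cas13d binds its target, it can cut bystander RNAs, and this tends to increase with target abundance and enzyme level. LDHA is highly expressed, and transient transfection of HEK293T produces a lot of enzyme. DjCas13d may be cleaner than other versions, but results on its collateral activity differ between labs, and I would not assume it stays clean under these conditions. All three guides could therefore produce the same transcript losses and stress response, which would pass your intersection and look like LDHA biology. Changes in translation, growth or mitochondrial pathways would be especially easy to believe.

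Would your checks catch it? The qPCR and western confirm knockdown without establishing specificity. A RIN above 9 argues against severe ribosomal RNA cleavage, but says little about moderate messenger RNA damage. DESeq2 normalization would hide a uniform loss and make spared transcripts look induced. Nor would a cDNA rescue be simple to interpret if its transcript also activated the enzyme.

I would order with one addition: an LDHA knockdown that does not use Cas13, such as two siRNAs with their own matched control, sequenced alongside at similar protein depletion. Choose the student's pathways only from changes that agree in direction across both methods. I cannot say that collateral cleavage will dominate, but I am fairly sure the present design could not distinguish it from the effects of losing LDHA.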